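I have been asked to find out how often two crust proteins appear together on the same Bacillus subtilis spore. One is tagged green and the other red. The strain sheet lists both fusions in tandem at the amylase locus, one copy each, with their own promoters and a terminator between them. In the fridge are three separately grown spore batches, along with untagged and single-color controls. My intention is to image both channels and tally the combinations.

A tally of spore colors reflects how the fusions are carried as well as how the proteins behave. Had these been on two replicating plasmids, I would expect a mixture of doubly labeled, singly labeled and dark spores, even with excellent retention of the markers. I would then need an integrated strain before calling that mixture natural variation.

The strain sheet settles this. Both fusions already share one chromosomal site in single copy, so plasmid-associated patchiness cannot be the explanation for anything I see. I can do the tally as intended.

I will pick a few hundred spores per batch in brightfield, set thresholds with the untagged spores, and check bleed-through with the single-color controls. Each spore goes down as green only, red only, both or neither. For each class I will calculate p = class count / n, where n is the total scored, and the standard error sqrt(p(1 − p)/n). I will keep the batches separate and allow generous exposures, since single copies may be faint.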